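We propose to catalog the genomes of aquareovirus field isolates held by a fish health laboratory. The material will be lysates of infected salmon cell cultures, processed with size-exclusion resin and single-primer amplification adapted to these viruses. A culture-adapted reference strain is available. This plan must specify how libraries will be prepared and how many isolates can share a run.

With avian reovirus field isolates in chicken lysates, this preparation can leave only a few percent of reads viral, which a culture-adapted control can conceal. For fish cultures, that is a risk to check.

We will include salmon-matched rRNA depletion before reverse transcription, retaining DNase treatment and bead cleanup. Because the gain may differ here, we will pilot several field isolates with and without it, measuring viral read fraction and coverage of every segment. The reference strain will check reagents only. We will set pool size from the field pilot.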